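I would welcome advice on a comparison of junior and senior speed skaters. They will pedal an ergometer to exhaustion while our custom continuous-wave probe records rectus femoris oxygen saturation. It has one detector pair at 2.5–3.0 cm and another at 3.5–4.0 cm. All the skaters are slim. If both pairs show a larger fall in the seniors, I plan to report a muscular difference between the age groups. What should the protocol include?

Your readings come from light that crosses skin and fat on its way into and out of muscle, so fat lies within the volume each pair samples. Both pairs could therefore be biased and still agree. At 1.5–2.0 and 2.5–3.0 cm, pairs do agree in this muscle in lean athletes cycling to exhaustion, while thicker fat still goes with smaller falls.

Include a skinfold measurement under the probe for every skater. With everyone on the same protocol, graph the fall from light pedalling to exhaustion against fat thickness, within sex and at similar fitness where possible. Should the falls diminish with thickness, try comparing juniors and seniors at equal thickness, by matching or regression, and check whether the age gap survives.

Will that certainly settle it? The graph will show how falls relate to thickness in your skaters, with a confidence interval to tell you how precisely. Matching or regression is worth trying but is no guaranteed correction, and the pattern isn't established at spacings as wide as your outer pair. Plan on smaller falls under thicker fat, and schedule the skinfolds for the first visit.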